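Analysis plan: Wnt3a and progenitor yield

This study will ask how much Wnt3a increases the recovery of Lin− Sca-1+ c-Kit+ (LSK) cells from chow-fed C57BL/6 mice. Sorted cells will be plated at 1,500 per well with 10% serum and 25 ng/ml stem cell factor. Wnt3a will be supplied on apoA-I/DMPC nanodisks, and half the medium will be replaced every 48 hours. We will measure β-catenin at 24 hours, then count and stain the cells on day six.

Wnt3a's effect will be estimated against matched empty disks, with buffer wells included to measure the disks' own effect. Under conditions like ours, empty disks are expected to raise both total cells and absolute LSK numbers. Using buffer as the only reference would assign that increase to Wnt3a. We will not assume that disks inhibit growth, because HDL's suppressive action is known chiefly from mutant or fat-fed mice and LDL-stimulated cultures, where it may reverse proliferation caused by cholesterol.

1. **Allocation.** Every independent sort will supply all three conditions. Replicate wells will be averaged within a sort.

2. **Matching.** Empty and loaded disks will share lipid composition, lipid dose, apoA-I dose and replenishment times. Matching will use total material, since the Wnt3a preparation may include unloaded particles. Controls will contain equivalent residual detergent.

3. **Dose check.** Empty disks will be titrated around the working dose through day six. Their growth effect has little independent confirmation and no known mechanism, and its direction may vary with dose or medium.

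4. **Outcomes.** We will report viable cell count and LSK number, defined as viable count × LSK fraction of viable cells. Percentages alone could miss growth in both populations.

5. **Estimates.** For each outcome in each sort, carrier effect = empty/buffer, and added Wnt3a effect = loaded/empty. The latter ratio for LSK number is the primary endpoint. Paired comparisons of log counts across sorts will provide geometric mean ratios and confidence intervals.

6. **Signaling.** β-catenin will be analyzed separately. Empty disks can expand these cells without detectably stabilizing it, so a negative result will not justify dropping that group or pooling it with buffer.

7. **Interpretation.** Only the gain beyond empty disks will be attributed to adding Wnt3a. Conclusions will concern cells with the LSK surface phenotype, since a claim about functional stem cells would require transplantation.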